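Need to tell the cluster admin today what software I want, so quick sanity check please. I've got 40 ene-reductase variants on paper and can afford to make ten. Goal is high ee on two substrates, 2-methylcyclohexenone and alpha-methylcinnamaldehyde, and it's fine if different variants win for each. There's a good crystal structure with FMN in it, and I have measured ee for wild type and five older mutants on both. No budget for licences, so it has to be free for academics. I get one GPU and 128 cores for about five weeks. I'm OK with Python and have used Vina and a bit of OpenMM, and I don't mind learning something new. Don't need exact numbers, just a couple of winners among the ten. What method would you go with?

I'd use constrained docking in Rosetta or PyRosetta, then short OpenMM simulations to compare the poses leading to each enantiomer. Ask for those plus AmberTools, RDKit, MDAnalysis, Vina and ORCA for DFT, all free for academics, and check that OpenMM has CUDA support.

- Model the flavin as reduced FMNH⁻ and dock each substrate in both normal and flipped orientations, with its carbonyl bound to the His/Asn or His/His pair.
- Use ff14SB and GAFF2, with five independent 2 ns runs per pose. All 46 enzymes come to about 1.8 µs, roughly one to two weeks on a modern GPU.
- Count frames with flavin N5 within about 3.8 Å of the β-carbon, the carbonyl hydrogen bonds intact and the proton donor in place. Rank by the ratio between orientations, rejecting variants where neither is often reactive.

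Run your six measured enzymes first and judge each substrate separately. Counting may fail for the cinnamaldehyde, because the phenyl on the attacked carbon can cause clashes and changes in conjugation that appear only in the transition state. If Rosetta scores alone rank the six just as well, skip the MD.

If neither works, choose by pocket inspection and mutations known from homologues. QM is too costly for all 40, but for the aldehyde you could then compare both hydride transfer transition states in a roughly 300-atom DFT cluster for a few candidates, checking two measured enzymes first.

I'd make the best four per substrate plus two dissimilar designs as a hedge. Measure ee early, since both products can racemise in buffer, especially the aldehyde.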